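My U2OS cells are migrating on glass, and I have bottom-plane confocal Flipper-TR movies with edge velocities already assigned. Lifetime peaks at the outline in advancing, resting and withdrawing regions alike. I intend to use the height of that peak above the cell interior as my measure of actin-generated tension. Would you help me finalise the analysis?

Measure the slope behind the peak instead. Glass-adhered membrane reads about 0.25 ns below free membrane, which enters your slice at the outline and creates a 1–2 µm rim without any actin activity.

Profile each velocity class to at least 10 µm inward. Subtract, distance by distance, the profile of shape-matched cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Without that control, omit the outer 2 µm from fits. A long, roughly linear decline indicates protrusive tension, whereas a rim followed by a plateau does not.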